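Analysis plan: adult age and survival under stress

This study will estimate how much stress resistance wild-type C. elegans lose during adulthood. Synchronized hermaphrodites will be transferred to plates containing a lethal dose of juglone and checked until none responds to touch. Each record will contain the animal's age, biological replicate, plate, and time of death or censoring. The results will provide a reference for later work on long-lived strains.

The reference age will be chosen from the age profile, because resistance can increase before it declines. On acute juglone, day 3 may perform best and day 1 may rank below day 12, so a fixed day 1 reference could conceal the loss entirely. Findings vary among laboratories, and a pilot will establish the pattern under our conditions.

Staggered cohorts aged 1, 3, 5, 8 and 12 days will be exposed together and scored hourly, in at least three biological replicates of twenty animals per age. We will record hours since the final molt. Internal hatching will be prevented with 25 µM FUdR from adulthood, and early ages will be repeated without it.

For each age after the peak, fractional loss will equal 1 − (median survival at that age ÷ median survival at the peak).

Parallel assays on chronic paraquat and at 37°C will each receive their own reference age. A reversal seen only on juglone will be repeated and reported as assay-specific. We will not attribute it to uptake, which remains untested, since early gains can also reflect real protection.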